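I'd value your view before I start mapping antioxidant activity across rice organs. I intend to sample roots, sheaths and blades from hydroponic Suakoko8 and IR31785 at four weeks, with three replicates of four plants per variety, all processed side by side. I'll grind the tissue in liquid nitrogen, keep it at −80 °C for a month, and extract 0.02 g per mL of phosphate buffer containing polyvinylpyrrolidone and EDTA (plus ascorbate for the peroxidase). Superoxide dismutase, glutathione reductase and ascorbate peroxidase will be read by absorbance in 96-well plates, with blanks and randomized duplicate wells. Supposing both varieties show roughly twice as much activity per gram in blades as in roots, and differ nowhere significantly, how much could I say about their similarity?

Ascorbate peroxidase catches my eye first, because it is the most fragile of the three. Could a month in the freezer cost one variety more activity and hide a difference? That would require the same enzymes in two rice lines to decay at quite different rates at −80 °C, where losses are slow anyway. The main danger is extraction without ascorbate, which you've covered, and everything is handled side by side, so I'd take the activities at face value.

How similar you can call them depends on your precision. You have three replicates per variety, since pooled plants and duplicate wells don't add to that number. The 95% interval on a difference within one organ is then about 2.3 standard deviations either way. If replicates vary by 10 to 15%, as a rough guess, that is about ±25 to 35%. A twofold gap between varieties should be obvious, while a 20% gap could easily go undetected.

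You could therefore say that both varieties share the same organ pattern, with blades about twice as active as roots per gram of tissue, and that no varietal difference was detected in these three enzymes at four weeks under your growth conditions. Give the ratio between varieties, with its confidence interval, for each enzyme and organ, so readers can see how large a difference remains possible. I'd go ahead as planned.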